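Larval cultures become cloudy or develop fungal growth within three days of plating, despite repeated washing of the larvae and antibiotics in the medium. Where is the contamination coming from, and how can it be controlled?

Assuming these are nematode larvae from faecal cultures, the likeliest source is the larvae themselves. Microbes on the sheath and in the gut survive washing, and penicillin and streptomycin don't touch fungi.

Clean fresh larvae by Baermann migration. For sheathed L3, use about 0.15% sodium hypochlorite for 10 to 20 minutes, which also exsheathes them, then wash five times in sterile saline. Trial a small batch first, as tolerance varies. Soak for two hours in medium with 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B, then plate in fresh medium, adding 50 µg/mL gentamicin if bacteria persist.

Alongside, incubate medium alone and medium with the final wash. Growth in medium alone implicates reagents or handling, so replace stocks and clean the incubator. Growth only with wash or larvae confirms carryover.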